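Can a model fit well and still mislead? Plastic particles often absorb pollutants in a quick burst followed by a slow climb. A single exponential forced through zero follows the points tolerably, but only by exaggerating its rate constant, sometimes enough to reverse a ranking of materials. Whenever structure is prescribed, the remaining estimates pay for its faults.

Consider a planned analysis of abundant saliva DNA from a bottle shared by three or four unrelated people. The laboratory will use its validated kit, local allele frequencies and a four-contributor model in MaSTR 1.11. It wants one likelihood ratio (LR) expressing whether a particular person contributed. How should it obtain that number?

The prescribed structure is now four donors instead of one exponential, and the inferred genotypes give way as the rate constant did. With only three real donors, one component is loosely defined. The consequence is specific to the software: its Simple LR rises above 1 for non-contributors, probably because each locus can match a different component. Someone who left no DNA would appear included.

Choose the output by its formula, since the Simple LR's "sub-source" label invites the wrong choice. The Overall LR, labelled "sub-sub-source", answers the laboratory's question. It multiplies locus LRs within each of the four positions, adds the products and divides by four. On the limited evidence available, it keeps non-contributors below or near 1 despite an extra contributor. Report it, repeat with three contributors, and disclose any change in conclusion.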